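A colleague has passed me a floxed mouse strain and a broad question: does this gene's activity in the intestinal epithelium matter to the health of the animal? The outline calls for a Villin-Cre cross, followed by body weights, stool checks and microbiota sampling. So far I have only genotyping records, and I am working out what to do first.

A quick cross could have me calling the gene dispensable when much of the gut still expresses it. Unrecombined crypts go on making normal tissue, which probably absorbs and secretes enough to compensate. Lsd1 is my warning: the patchy Tg(Vil1-cre)20Syr driver gives outwardly well mice, while the fully deleting JAX 021504 gives underweight mice with diarrhea.

I will therefore pick my line by stock number, starting with 021504, and breed just a few knockouts. Their duodenum, jejunum, ileum and colon will be rolled and stained for my protein, with stroma as the positive reference. A recombined PCR product cannot tell me how much was missed. For each mouse and region, I will work out the share of scored crypts that remain positive. Only values close to zero justify a cohort, and persistent patches call for a different line. Then I will weigh from two weeks and repeat the count at the end.

This reasoning rests on one gene, and labs do not all agree, so I must test it with my own allele.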